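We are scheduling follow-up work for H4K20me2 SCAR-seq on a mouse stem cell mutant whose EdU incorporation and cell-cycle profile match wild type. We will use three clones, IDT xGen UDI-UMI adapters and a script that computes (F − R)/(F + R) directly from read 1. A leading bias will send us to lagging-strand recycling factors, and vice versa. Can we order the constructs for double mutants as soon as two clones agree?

Most people would first worry that altered replication distorts the labelling, but your normal EdU and cell-cycle profiles make that unlikely. My concern is that you are using reproducibility to approve a decision about direction. Repetition reveals errors that vary between samples. A reversed strand convention affects them all alike, so more samples merely make you surer of the wrong answer.

Your clones will share their adapters and script. If that combination counts nascent forward fragments as reverse, all three will show a leading bias when the truth is lagging, or the other way round. You could then spend months building double mutants in the wrong pathway.

There is a specific reason to expect this. SCAR-seq libraries made with xGen UDI-UMI adapters are reported to read the strand complementary to the nascent one. Why is unknown, and the statement rests on the manufacturer's word.

Put the orientation check ahead of the order in your schedule. Multiply your score by −1 to get (R − F)/(R + F), and confirm that no plotting step flips it again. In the first batch, include H4K20me2 from MCM2-2A cells, using the same adapters and script. Its strong leading bias should give negative values left of initiation zones and positive values to the right, and a mirrored profile means that the sign is inverted. Order the constructs once that control reads correctly and two clones agree.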